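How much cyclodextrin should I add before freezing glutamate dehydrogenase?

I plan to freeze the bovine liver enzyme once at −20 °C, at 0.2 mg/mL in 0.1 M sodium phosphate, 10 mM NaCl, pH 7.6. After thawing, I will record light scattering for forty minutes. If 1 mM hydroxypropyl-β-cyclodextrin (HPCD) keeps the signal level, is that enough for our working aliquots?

No. At 1 mM, HPCD flattens the trace while nearly all of this enzyme can be lost, because large aggregates have already formed and merely stopped growing. Submillimolar doses help some other proteins, but yours needs 75 mM HPCD or 50 mM sorbitol.

Judge protection by what sediments. Centrifuge a thawed aliquot and calculate the precipitated fraction as 1 − A/A₀, where A is the supernatant's absorbance at 280 nm and A₀ is that of a matched, never-frozen sample. For your conditions, make up the aliquots with 50 mM sorbitol.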